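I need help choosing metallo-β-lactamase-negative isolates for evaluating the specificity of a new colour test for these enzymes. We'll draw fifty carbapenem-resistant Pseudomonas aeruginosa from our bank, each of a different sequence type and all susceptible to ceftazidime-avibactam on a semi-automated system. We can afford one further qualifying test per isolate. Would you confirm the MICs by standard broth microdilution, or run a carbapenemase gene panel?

The usual objection to a banked panel is that it holds one clone many times over, but your distinct sequence types dispose of that.

Look instead at how the negatives earn their label, which is by failing to display an activity. An assay that starves an enzyme of its cofactor will let some true positives into such a group, and another assay with the same shortage won't remove them. A new test that detects them then gets penalised for being right.

In your case, the cofactor is zinc. Some strains with active metallo-β-lactamases test susceptible on both a semi-automated system and microdilution, apparently because the media contain too little. Each one that your colour test correctly detected would count as a false positive and take two percentage points off its specificity.

Choose the gene panel, and check that it includes VIM, IMP and NDM. Confirmed susceptibility doesn't establish that an isolate lacks these enzymes. Expect something like 3–10% of P. aeruginosa carriers to test susceptible, although your bank may differ. Replace every carrier in the negative set. If you want to reuse them as positives, don't assume that zinc explains their MICs, because some may have broken genes. Test meropenem inactivation with and without 5 mM EDTA, accept those showing carbapenemase activity and a zone at least 5 mm wider with EDTA, and hold the rest aside for sequencing.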